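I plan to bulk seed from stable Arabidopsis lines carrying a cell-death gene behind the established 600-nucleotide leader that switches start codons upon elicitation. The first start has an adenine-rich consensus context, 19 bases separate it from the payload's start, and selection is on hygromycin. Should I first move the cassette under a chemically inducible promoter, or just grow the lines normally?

Your harvest depends on something nominally off, and that label often conceals real activity. Octyne, for instance, is meant to stop ammonia-oxidizing bacteria but can leave them working in sediment.

For that to cost you seed, enough death protein must be made at rest. With a frameshift alone it could well be, since that junction leaks, probably because ribosomes miss the first start. Neither a stronger context nor a spacer cures that by itself.

Your junction, though, has both: a strong Kozak context, and a gap that amounts to three native bases, one frameshifting base and 15 of spacer. In stable Arabidopsis, that combination stays inducible, avoids lesions and preserves yield. Grow the lines normally.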